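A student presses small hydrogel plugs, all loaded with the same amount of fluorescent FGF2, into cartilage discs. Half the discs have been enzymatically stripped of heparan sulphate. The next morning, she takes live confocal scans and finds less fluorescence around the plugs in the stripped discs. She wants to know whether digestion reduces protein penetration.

Question 1. Why might the scans mislead her?

Answer. Digested cartilage could have depleted its plugs, hiding good early penetration. This needs checking in her material.

Question 2. What should she measure?

Answer. She should scan from the first hour onwards, recording the cartilage and a thin, unsaturated band inside each plug's edge, with blank-plug background subtracted. She should compare penetration only while plug signals match between groups.

Question 3. Could she simply divide by the morning's plug intensity?

Answer. No, because profiles also reflect earlier delivery. A depleted endpoint alone cannot distinguish supply from penetration.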